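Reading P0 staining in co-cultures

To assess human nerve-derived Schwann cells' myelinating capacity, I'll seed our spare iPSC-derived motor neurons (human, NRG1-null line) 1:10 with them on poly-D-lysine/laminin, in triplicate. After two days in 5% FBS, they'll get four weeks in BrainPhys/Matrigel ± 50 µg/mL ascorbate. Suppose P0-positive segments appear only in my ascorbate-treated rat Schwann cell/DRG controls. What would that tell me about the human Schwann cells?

At first sight, it suggests that the human Schwann cells cannot myelinate, since the rat control shows that the ascorbate and P0 staining work.

But that control changes both the Schwann cells and the neurons, so you need to ask whether your test axons could be myelinated by anything. Stem-cell-derived axons can be thin or immature, although that alone would not rule out myelination. The decisive problem is that this line is NRG1-null. Neuregulin-1 type III on the axon surface signals through ErbB2/ErbB3 on Schwann cells to drive ensheathment and myelination. Without it, even fully competent Schwann cells should make essentially no P0-positive segments, and they may also survive poorly in serum-free medium. Ascorbate and Matrigel support the basal lamina but cannot supply that signal, and soluble neuregulin is not a dependable substitute. Your rat DRG neurons have their own NRG1, so the control never faces this obstacle.

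To make the test informative, use the NRG1-intact parental line or another wild-type neuron source. Put both human and rat Schwann cells on those neurons and on rat DRG neurons, all in the same medium, and confirm that the Schwann cells persist and align with axons. Human failure on axons that rat cells do myelinate would then indicate poor capacity under those conditions.

As designed, the negative result would tell you essentially nothing about the human cells' myelinating capacity, because the neurons' genotype already predicts it.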